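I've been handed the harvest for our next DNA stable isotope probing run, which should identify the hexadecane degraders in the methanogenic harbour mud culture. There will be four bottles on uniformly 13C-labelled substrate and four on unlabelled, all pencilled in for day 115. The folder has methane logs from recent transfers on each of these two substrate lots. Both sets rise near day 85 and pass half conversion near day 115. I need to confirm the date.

Is there any reason to split the date? There would be if I only had unlabelled timings, because fully labelled hexadecane can set a methanogenic culture back by weeks, leaving the treatments at different conversions. But these logs already include the labelled material, with this culture and these lots, and the curves coincide. The same day therefore means the same stage here. I'll confirm day 115 for all eight, keep the four replicates per treatment, and take the routine methane reading before I extract.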